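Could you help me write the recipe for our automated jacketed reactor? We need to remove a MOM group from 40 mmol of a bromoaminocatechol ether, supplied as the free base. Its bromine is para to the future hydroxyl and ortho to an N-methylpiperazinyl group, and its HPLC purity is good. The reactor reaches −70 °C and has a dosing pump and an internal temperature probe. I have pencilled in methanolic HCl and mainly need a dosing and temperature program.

Bromination of a ring this electron-rich appears to be reversible in acid, so the acid's halide can end up on your product. HCl risks both the debrominated arene and a stubborn aryl chloride impurity. With HBr, the halogen released is Br₂, which can regenerate your bromide. Change the acid before tuning the program.

Support for this is limited, so try a small flask first. Then charge your substrate and 400 mL of dry methanol to a chloride-free reactor vented through a scrubber into the hood. Add no electron-rich scavenger, since it could capture bromine. Cool to −60 °C and slowly dose 12 mL of acetyl bromide through dry, compatible tubing, pausing whenever the temperature climbs. Hold for 30 minutes, warm to room temperature, and stir for about 12 hours. Confirm conversion, then concentrate under vacuum straight to the hydrobromide.

Release the batch by LC-MS, looking below the ⁷⁹Br ion for the chloride (44 units lower, 3:1 pair) and the debrominated arene (78 lower). Measure the salt's bromide content before calculating yield.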